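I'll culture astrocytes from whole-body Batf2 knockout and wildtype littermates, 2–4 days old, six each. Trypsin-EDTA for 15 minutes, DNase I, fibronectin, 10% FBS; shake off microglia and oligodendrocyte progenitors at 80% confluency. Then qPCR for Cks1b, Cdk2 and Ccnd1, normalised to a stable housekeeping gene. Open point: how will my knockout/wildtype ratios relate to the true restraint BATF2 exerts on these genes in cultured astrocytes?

Let's follow one astrocyte from the pup to the lysis buffer. It begins in a brain where no cell has BATF2, so we might worry that it remembers altered signals from its neighbours. However, it leaves at only a few days old, then spends a week or more dividing in the same medium as its wildtype counterpart, and most microglia are shaken away. These three transcripts follow current growth conditions closely. An inherited effect would have to survive all that and rival the direct loss of BATF2, which is possible but unlikely in unchallenged newborns.

Next our cell is trypsinised, lands on fibronectin and meets serum. The digestion stress fades long before harvest, but the serum keeps pushing it to divide. Could that override BATF2? The genes would have to be near maximal expression in both genotypes, and astrocytes in ordinary serum culture generally have room to move either way. Interferon might raise BATF2 and reveal more restraint, but that would be a different condition from the one we are asking about.

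Finally, our cell gets crowded, is shaken for hours and receives fresh medium. This matters most, because contact inhibition lowers these transcripts and feeding raises them. If knockouts grew faster and were harvested fully confluent, we could shrink the difference. Shaking each culture at 80% confluency already limits that, and we can replate at equal density, allow a few days' recovery and harvest subconfluent at a fixed time after feeding.

We should therefore expect the ratios to be a fair estimate of BATF2's net restraint under these culture conditions, with no large built-in bias. Values above one indicate restraint, and a ratio of two means BATF2 roughly halves that transcript. This includes any effect through the proportion of cycling cells, so it does not by itself show direct promoter repression.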